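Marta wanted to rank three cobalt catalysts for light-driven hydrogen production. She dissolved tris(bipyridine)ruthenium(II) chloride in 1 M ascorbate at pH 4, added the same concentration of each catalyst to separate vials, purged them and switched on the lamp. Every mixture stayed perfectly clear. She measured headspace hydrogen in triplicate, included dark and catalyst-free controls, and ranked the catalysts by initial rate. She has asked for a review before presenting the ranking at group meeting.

Running a charged dye fully dissolved is the usual approach, and it fails when the dye is a flexible one that must aggregate to become emissive and reactive. Molar ascorbate can keep such dyes in solution unless an anion like iodide is added. Marta's sensitiser, however, is a ruthenium complex whose individual dissolved ions have long-lived excited states and accept electrons from ascorbate. Clear mixtures are exactly what she should want. She needs no aggregating salt and can present her ranking, with the replicate spread, for the conditions she used.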